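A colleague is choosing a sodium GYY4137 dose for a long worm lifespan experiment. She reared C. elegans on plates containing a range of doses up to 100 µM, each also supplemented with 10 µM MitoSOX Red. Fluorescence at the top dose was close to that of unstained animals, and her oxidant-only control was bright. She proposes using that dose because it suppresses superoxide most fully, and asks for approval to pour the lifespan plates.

The donor and the dye sat in the same agar. GYY4137 can quench MitoSOX there, so her darkest group may simply have received the least working probe. Her bright control contained no donor and cannot settle this. The dose choice should wait.

Because this interference is only sparsely documented, she should test each dose without animals. She needs vehicle and donor, each with and without dye, on seeded plates prepared as before and in buffer with xanthine and xanthine oxidase. Retained signal is (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A shortfall from one exceeding replicate variation disqualifies co-exposure.

She should then pilot a dose series grown without dye. After three M9 washes, all groups go onto donor-free 10 µM MitoSOX plates in darkness, only until vehicle worms stain clearly. An hour on reagent-free seeded plates precedes imaging of the terminal bulb at fixed settings. A dose can be chosen for lowering superoxide once carryover and membrane potential have been checked and an independent redox readout agrees.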